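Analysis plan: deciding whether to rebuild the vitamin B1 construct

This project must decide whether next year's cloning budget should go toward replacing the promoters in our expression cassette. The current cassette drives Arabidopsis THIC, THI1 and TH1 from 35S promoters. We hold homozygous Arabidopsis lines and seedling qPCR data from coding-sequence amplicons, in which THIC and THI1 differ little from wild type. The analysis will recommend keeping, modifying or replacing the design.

The recommendation will rest on transgene-derived RNA and individual vitamers. Our existing amplicons pool native and introduced transcripts, and both pools can look normal in plants with over tenfold more free thiamin. The likely reason is reduced native expression, through the thiamin pyrophosphate (TPP) riboswitch for THIC and by an unexplained route for THI1, which lacks it. All lines will therefore be retained as potentially productive.

**Sampling.** Each plate will supply both RNA and metabolites, and all harvests will occur at one time of day.

**Expression.** For every gene, we will measure total transcript and a transcribed segment unique to the cassette. Wild type must be negative for the latter. Totals will be expressed relative to wild type, and cassette signals relative to a weak but verified overexpressor. These different scales rule out subtraction. Since support for native repression is limited and indirect, we will test it using untranslated regions that the cassette lacks.

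**Chemistry.** LC–MS/MS will quantify free thiamin, thiamin monophosphate (TMP), TPP and the precursors HMP and HET. Half of each extract will receive phosphatase, and its excess over the untreated half will give the phosphorylated pools. Total B1, calculated in moles as thiamin + TMP + TPP, must agree with thiamin in the treated half.

**Reporting.** Free thiamin and total B1 will be separate outcomes. Free thiamin normally makes up only a few percent of seedling B1, and its gain can be offset by lost TPP.

**Decision.** We will keep the design if expressing lines gain both free thiamin and total B1, whatever their transcript totals. If HET builds up while HMP is depleted, we will work on pyrimidine supply, starting with THIC expression. If cassette transcripts are absent and metabolites resemble wild type, we will suspect silencing and consider new promoters. Conclusions will apply to plate-grown seedlings until other material has been measured.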